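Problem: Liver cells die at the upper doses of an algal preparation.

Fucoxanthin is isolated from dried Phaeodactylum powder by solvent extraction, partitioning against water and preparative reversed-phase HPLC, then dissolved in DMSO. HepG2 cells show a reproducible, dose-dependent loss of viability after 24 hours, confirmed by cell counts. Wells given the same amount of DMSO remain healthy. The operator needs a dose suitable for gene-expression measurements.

The likely cause is the compound's own activity at high concentration, and the remedy is to lower the dose.

Dried algae can give misleading toxicity when used as crude homogenates, because residues of their growth medium enter the wells along with the cell contents. Such powders should be washed in isotonic medium before breakage. Here, however, the cells receive an isolated pigment. Partitioning and reversed-phase chromatography have already separated it from salts and other water-soluble carryover, so washing the starting powder would add nothing.

Accept the curve and set the dose in the ordinary way. Run twofold dilutions around the point where viability begins to fall, holding DMSO constant and keeping the 24-hour exposure. Identify the highest concentration at which the cells match the vehicle control, and work at about half of it. Confirm viability in parallel wells when collecting RNA, so that expression changes are not simply those of dying cells. Report the limit for purified fucoxanthin in this cell line at this exposure time.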